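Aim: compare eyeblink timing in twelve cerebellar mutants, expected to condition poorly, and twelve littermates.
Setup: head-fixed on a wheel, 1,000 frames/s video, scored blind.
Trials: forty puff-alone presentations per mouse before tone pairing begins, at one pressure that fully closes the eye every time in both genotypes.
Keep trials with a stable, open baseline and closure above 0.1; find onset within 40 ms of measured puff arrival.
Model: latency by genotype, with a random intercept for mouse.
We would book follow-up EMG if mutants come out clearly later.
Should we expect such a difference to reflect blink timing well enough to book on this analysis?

An eyelid closure can be a reflex to the puff or a learned response that anticipates it, and that distinction matters when one genotype conditions poorly. On paired trials, littermates could start closing early and make normal mutant reflexes look late. Your forty trials all come before tone pairing, though, so there is no learned response to the tone to mix in. Requiring a stable, open baseline also removes trials in which the lid was already moving or partly shut.

Blink size could also pass for timing. If mutants made smaller responses, the 0.1 cutoff would discard more of their trials, and the weak blinks that remained could be detected late. But your pressure closes the eye fully every time in both genotypes, so the cutoff should exclude no evoked blinks. A slower initial movement could still delay detected onset a little. That would be a real difference in the lid's time course, and separating late muscle activation from slow movement is exactly what the EMG would do.

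The 40 ms window comfortably covers the usual onset of a mouse's reflex blink, and millisecond frames resolve it well. Because you measure puff arrival, travel time through the tubing is not being counted as latency. If some mutant onsets fell beyond the window, losing them would tend to shrink a mutant delay, so it would not explain a clearly positive result.

Individual mice will differ in arousal, running and habituation. The consistent full closures argue against a major loss of responsiveness in either group, and the random intercept keeps repeated trials from being counted as independent animals. Your comparison rests on twelve mice per genotype, with blind scoring protecting the onset calls. It would not by itself locate the cause in the cerebellum, but the booking does not depend on that.

Yes, a clearly later onset in the mutants can reasonably be read as a difference in reflex blink timing. Run the analysis as written, and book the EMG if that is what it shows.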